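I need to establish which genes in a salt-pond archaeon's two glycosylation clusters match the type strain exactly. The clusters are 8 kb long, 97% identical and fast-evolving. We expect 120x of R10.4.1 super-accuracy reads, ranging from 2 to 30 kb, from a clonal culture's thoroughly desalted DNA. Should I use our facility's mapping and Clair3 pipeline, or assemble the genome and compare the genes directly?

Salt carryover is what people usually fear with halophiles, but your desalting deals with that. The choice turns on having two nearly interchangeable targets, each liable to differ from its reference at many sites. Mapping can then deal reads to the wrong target, blending two sequences into an ambiguous signal. If ambiguity produces no call, it looks exactly like agreement.

One glycosylation cluster could thus mask substitutions in the other, and your list of exact matches would be too long. That is a known failure in bacteria, and a reasonable suspicion in an archaeon.

I would assemble, because in a long repeat with dense variation, normal depth without calls is insufficient evidence of a match. Make sure that the assembly carries each cluster separately into unique DNA at both ends, and count the reads that bridge it, whatever the length distribution promises. Those reads should give nearly uniform bases. If they remain mixed, investigate extra copies or a heterogeneous culture. Medaka, run against the reference with the matching model, offers a second opinion, although its benefit is only thinly documented even in bacteria. Declare a gene identical only when its own cluster's supported consensus matches the type strain.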